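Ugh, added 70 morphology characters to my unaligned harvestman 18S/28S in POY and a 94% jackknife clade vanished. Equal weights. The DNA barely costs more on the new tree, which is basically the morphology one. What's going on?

Most likely the alignment shifted to suit the morphology. POY fits the alignment to each tree, so even at equal weights, real conflict can cost the DNA almost nothing. That isn't certain, so I'd check in this order:

- Compare implied alignments with and without morphology, looking for shifts in stems.
- Rerun with homology fixed wherever secondary structure allows. Load those regions as prealigned (equal costs, gaps as a fifth state) and each ambiguous region as its own unaligned fragment, keeping non-homologous helices apart. If the clade returns, realignment was probably hiding conflict, though that doesn't prove the clade right.
- Test the original support. Jackknifing an implied alignment inflates it, because that alignment was built on the tree being tested. Jackknife the structural alignment, or a MAFFT one, with and without the variable regions. If support goes with those regions, the clade depends on ambiguous alignment.
- Look for morphology counted repeatedly. Map the characters onto both trees and see which favor the new one. If several describe one feature, such as pedipalp armature or cave adaptation, recode the redundant ones.
- Rule out a weak search. Score the old tree with the combined data. If it's cheaper, the search got stuck, so rerun from both trees with ratcheting and fusing.

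Prealigning speeds up those reruns but locks in mistakes, so confirm stems by compensatory substitutions. Expect slightly longer trees, since freer alignment lowers cost. If the answer is still unclear, try gap and transversion costs of 1, 2 and 4 in the ambiguous regions only, keeping track of morphology's relative weight. Should the clade come and go, show both trees and report it as unresolved.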